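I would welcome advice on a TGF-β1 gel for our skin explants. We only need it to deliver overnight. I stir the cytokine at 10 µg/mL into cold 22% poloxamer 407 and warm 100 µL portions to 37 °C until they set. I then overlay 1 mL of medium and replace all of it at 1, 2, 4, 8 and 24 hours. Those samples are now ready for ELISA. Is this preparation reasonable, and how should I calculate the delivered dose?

Your preparation is reasonable. The time to worry about mixing in such a dilute cytokine is when the gel is cured with light and a radical initiator, as PEG diacrylate often is. Nearly all detectable protein can then disappear, and it is better to soak it into a finished, washed gel. Your poloxamer sets because warming makes its micelles pack together. There is no radical cure, so carry on adding TGF-β1 to the cold liquid.

Run the ELISA with standards containing a comparable amount of dissolved poloxamer. Include medium from an unloaded gel and subtract its signal, particularly if you use serum, which contains TGF-β1 of its own.

Multiply each corrected reading in ng/mL by the volume you collected, and add the five masses to get the 24-hour dose. Dividing by the 1,000 ng you loaded gives the fraction delivered. Poloxamer gradually dissolves under medium, so rapid release would be normal and suits your purpose.

Before treating the explants, confirm potency in responsive cells against the same concentration of fresh cytokine. Then adjust the amount you stir in to reach your target.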